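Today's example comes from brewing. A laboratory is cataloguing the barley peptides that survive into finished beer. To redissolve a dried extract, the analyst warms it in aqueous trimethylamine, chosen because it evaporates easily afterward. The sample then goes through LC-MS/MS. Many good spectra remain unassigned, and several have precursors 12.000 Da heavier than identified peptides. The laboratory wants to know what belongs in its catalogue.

You might be tempted to list these as products of malting or fermentation. First, consider the last reagent they touched. Trimethylamine can carry formaldehyde, and buying a new bottle or distilling it is no guarantee against that. Formaldehyde condenses with a peptide's N-terminus, water leaves, and the net gain is one carbon, or 12.000 Da. The corresponding aldehydes in triethylamine and tripropylamine add 26 and 40 Da.

So repeat the search with +12.000 as a variable N-terminal modification. A doubly charged ion should move by 6.000, and its fragments should show shifted b ions with unchanged y ions.

Then comes the deciding experiment. Prepare fresh extract three ways: without trimethylamine, with the original reagent, and with pretreated reagent. To pretreat it, add n-propylamine at 7–9 mol% of the trimethylamine and wait 20 minutes at room temperature, letting the primary amine capture the aldehyde.

If the heavier forms appear only with untreated reagent, catalogue them under their parent peptides as preparation artifacts. The evidence for this chemistry rests on few peptides, so let those controls settle it for beer.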